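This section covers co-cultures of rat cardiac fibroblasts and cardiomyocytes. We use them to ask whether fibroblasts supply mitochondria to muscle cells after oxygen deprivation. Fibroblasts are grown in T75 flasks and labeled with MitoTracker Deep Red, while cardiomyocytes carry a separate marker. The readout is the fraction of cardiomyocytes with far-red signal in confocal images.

1. One day ahead, label attached fibroblasts with 100 nM dye in 10 mL complete medium for 20 minutes at 37°C.
2. Rinse with PBS, then five times with 10 mL medium, to remove extracellular dye.
3. **Rest them in 12 mL dye-free medium for 24 hours, or overnight at minimum.** This step matters most. Freshly labeled cells shed dye even after rinsing, staining cardiomyocyte mitochondria and imitating transfer. Keep the interval fixed so that runs are comparable.
4. Discard the medium, rinse with PBS, trypsinize, neutralize and spin. Wash the pellet twice in 10 mL medium to avoid carrying released dye forward.
5. Count and combine the cells at 1:1.
6. In every run, also hold donors above recipients in a 0.4 µm insert for the whole assay. These recipients should match those beneath unstained donors. Evidence for the 24-hour interval is limited, so extend it if they do not.
7. Look for discrete labeled organelles, because dye can also cross cell contacts. Confirm important findings with a mitochondrially targeted fluorescent protein.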